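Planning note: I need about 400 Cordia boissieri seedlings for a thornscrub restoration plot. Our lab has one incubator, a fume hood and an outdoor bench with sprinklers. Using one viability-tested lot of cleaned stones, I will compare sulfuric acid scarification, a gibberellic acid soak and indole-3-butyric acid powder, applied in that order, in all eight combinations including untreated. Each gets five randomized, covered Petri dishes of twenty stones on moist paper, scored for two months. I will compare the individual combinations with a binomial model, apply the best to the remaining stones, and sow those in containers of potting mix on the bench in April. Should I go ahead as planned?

Your comparison is sound as a germination test. One viability-tested lot removes differences between lots, the hood covers the acid work, and a hundred stones per combination gives a standard error of at most five percentage points before dish variation. You might confuse two nearly equal treatments, but that would cost little. A stone can hold several seeds, but scoring each as germinated or not keeps the response binomial.

The harder issue is whether the winner in a dish will give you the most plants. Dish counts predict nursery yield when a treatment releases dormancy and leaves later growth alone, and yours may not. Indole-3-butyric acid powder is made to induce roots on cuttings, and concentrated auxin inhibits primary root elongation. In a covered dish it stays beside the emerging radicle, so a stubby, swollen root could count as a success. Gibberellic acid can produce weak, elongated shoots, and acid that opens the stone may injure the embryo or increase its exposure to both hormones. I don't know how strongly this species shows these effects, but your counts would not reveal them.

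On moist paper, even a damaged germinant can persist. On your bench it must push through mix and root well enough to survive between waterings, while the sprinklers wash away some of the powder and change the dose. The ranking could therefore change, and you would find out only after treating all your remaining stones.

I would change the trial, because there is a real risk of selecting a treatment that germinates well and establishes poorly. Keep the eight combinations and five randomized replicates, but sow them in your production mix, on the bench if it is warm enough and otherwise starting in the incubator. Choose the winner by the proportion of stones yielding a healthy seedling with true leaves and sound roots, and use that proportion to size the April sowing for 400 plants.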